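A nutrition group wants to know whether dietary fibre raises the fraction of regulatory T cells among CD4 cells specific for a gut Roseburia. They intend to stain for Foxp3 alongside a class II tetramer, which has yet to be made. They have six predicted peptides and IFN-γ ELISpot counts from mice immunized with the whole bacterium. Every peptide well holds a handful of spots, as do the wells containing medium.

Choose the tetramer by priming mice with individual peptides in adjuvant and recalling their CD4 cells with killed Roseburia. The reason follows from how spots arise.

Expected spots equal N × f × p + b, where N is cells plated, f is the epitope-specific fraction, p is the chance that such a cell responds, and b is background.

Bacterial priming probably shares the response among many epitopes, keeping f small. Suppose f is one in 250,000. Then 500,000 cells add at most two spots on average, which background easily hides.

Peptide priming raises f. However, synthetic peptide bypasses processing, so peptide wells establish only immunogenicity. In bacterial wells, p depends on the epitope being processed and presented, and the larger f makes that measurable.

Therefore run both, subtract no-antigen counts, and require each to exceed its counterpart in adjuvant-only mice.

The gain in sensitivity is unmeasured, and nothing here proves priming in the gut. Before calculating Foxp3 fractions, confirm that colonized mice have more CD44-high tetramer-binding CD4 cells than sham-treated mice.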